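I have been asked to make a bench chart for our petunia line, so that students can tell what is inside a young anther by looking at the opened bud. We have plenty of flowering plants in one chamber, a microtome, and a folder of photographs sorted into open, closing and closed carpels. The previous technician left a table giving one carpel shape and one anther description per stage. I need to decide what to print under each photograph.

Copying the table would assume that each carpel shape lasts for only one anther stage. In short-day tobacco, carpels remain unfused for about two days after the inner tapetum appears, so open carpels occur both before and after that event. The evidence is narrow even for tobacco, and I must establish the petunia sequence myself.

1. Above all, I will score both organs independently in every bud, with separate columns for inner and outer tapetum. Dental impressions taken before fixation will let me image casts and section the same specimen. I will confirm fusion in sections, since touching tips can retain distinct epidermises.

2. I will record each pistil's length, using sections below 3 mm.

3. On separate plants, I will measure corollas daily and check that successive flowers grow at similar exponential rates. Otherwise, I must rely on pistil length alone. I will choose a reference length R within exponential growth. If lengths L1 and L2 bracket it at times t1 and t2, the crossing time is t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1). Intervals between successive flowers' crossings are plastochrons, which I will average by position because they may change along a branch.

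4. Each harvested branch gets a plastochron index, n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest exceeding R, Ln is its corolla length, and Lnext is that of the next younger flower. I will align branches by converting index differences into days with those plastochrons, then subtract successive plastochrons to age the younger buds.

5. I will plot every marker against age and pistil length, keeping buds that contradict the table because they expose unreliable markers.

Any carpel shape found both before and after the tapetum appears will be captioned as unable to predict it. The chart will name our line and chamber settings, since changing either means recalibrating.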